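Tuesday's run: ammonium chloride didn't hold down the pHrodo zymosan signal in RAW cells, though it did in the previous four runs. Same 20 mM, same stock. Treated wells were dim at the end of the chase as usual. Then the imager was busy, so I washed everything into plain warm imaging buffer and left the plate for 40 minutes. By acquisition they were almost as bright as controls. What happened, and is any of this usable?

You washed out the ammonium chloride, and the phagosomes reacidified. It raises pH only while present and leaves the proton pumps working, so 40 minutes in warm buffer was ample for pHrodo to brighten again.

Exclude Tuesday's treated wells as an inhibition control and record the washout as the reason. Their recovery is still qualitative evidence that the cells had internalised zymosan and could acidify it. The untreated wells are usable within that plate, but had an extra 40 minutes of chase, so I would not pool them with earlier runs.

Next time, keep 20 mM ammonium chloride in the treated wells' washes and imaging buffer. If the imager is often busy, 100 nM bafilomycin A1 is more forgiving because it reverses much more slowly.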